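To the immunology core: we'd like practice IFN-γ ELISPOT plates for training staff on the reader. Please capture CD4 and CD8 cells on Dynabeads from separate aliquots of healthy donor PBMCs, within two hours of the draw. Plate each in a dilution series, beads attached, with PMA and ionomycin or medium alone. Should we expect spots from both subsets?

Loss of function during storage is the usual concern, but two-hour-old blood is fresh enough.

Your request does take cells away from partners they might depend on. In ELISPOTs with 18-mer peptides, captured CD8 cells cope well, whereas captured CD4 cells seem to lose about two-thirds of their spots, possibly because they need accessory cells to present antigen. For those assays we leave CD4 cells unbound.

That concern requires an antigen to be presented, and you have none. PMA and ionomycin enter cells and activate signalling downstream of the T-cell receptor. Expect plenty of spots from both subsets, probably merging at the highest densities, and few in medium alone. We'll capture and plate both as requested.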